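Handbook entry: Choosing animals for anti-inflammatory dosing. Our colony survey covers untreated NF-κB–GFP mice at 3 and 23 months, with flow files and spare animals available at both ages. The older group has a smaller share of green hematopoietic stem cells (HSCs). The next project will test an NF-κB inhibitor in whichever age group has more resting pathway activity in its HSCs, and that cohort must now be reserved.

1. Choose the cohort by endogenous readouts: phospho-p65 in fresh stem and progenitor cells, plus HSC Il6 mRNA, IL-6R and TLR4. GFP positivity can fall while signaling rises, possibly because weak activity goes undetected and strongly activated old HSCs differentiate away.
2. Culture cells for eight hours with and without LPS plus Pam3CSK4, because poor induction would suggest silencing or impaired signaling.
3. Replate colonies from GFP+ and GFP− HSCs at both ages. A larger GFP+ deficit in old mice supports loss of activated cells, although proof requires fate tracing.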